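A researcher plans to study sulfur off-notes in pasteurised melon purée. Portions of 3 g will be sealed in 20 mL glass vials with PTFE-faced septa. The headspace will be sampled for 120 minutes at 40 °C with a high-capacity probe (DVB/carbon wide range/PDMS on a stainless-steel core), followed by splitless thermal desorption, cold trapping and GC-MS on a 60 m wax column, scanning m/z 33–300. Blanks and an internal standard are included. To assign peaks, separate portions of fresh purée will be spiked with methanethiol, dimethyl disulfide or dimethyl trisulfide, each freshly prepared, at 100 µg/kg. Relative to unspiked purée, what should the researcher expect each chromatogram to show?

Each vial receives 300 ng of added compound. The simple expectation is one enlarged peak per spike, with methanethiol eluting very early, followed by dimethyl disulfide and then dimethyl trisulfide. That holds only if each compound is detectable and survives the procedure unchanged.

Detection is unlikely to be the obstacle. The scan covers their molecular ions at m/z 48, 94 and 126, the wax column separates them readily, and splitless transfer should provide ample disulfide and trisulfide. Methanethiol is less efficiently trapped, but that alone would only shrink its peak. Melon esters may compete for adsorption sites, again changing sensitivity without producing new sulfur compounds.

Survival is more doubtful. The probe contains porous carbon on a steel core, and both carbon and metal surfaces can promote thiol oxidation. Methanethiol spends two warm hours with that probe and about 17 mL of air, a vast excess of oxygen, before being heated for desorption. Two molecules couple to form one of dimethyl disulfide, so the roughly 6 nmol added could yield almost 300 ng of disulfide. Even partial conversion would be conspicuous because the product is recovered much better. Fresh purée also contributes active enzymes and trace metals that may consume or oxidise the thiol, and some trisulfide can form where additional reactive sulfur is available. Blanks contain no thiol to convert, and an ordinary internal standard would not reveal the reaction.

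The methanethiol spike should therefore show mainly increased dimethyl disulfide, probably some extra trisulfide, and a small or even absent methanethiol increase. The disulfide spike should give essentially one enlarged peak. The trisulfide spike should give mainly its own peak, possibly with minor disulfide from thermal decomposition. Substantial thiol conversion is likely, although its extent is uncertain and laboratories report mixed results on whether such probes lose methanethiol and inflate the sulfides. Each growing peak should be assigned by its mass spectrum rather than by what was added, and both sulfides in pasteurised samples should be treated as possibly formed in part during analysis.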